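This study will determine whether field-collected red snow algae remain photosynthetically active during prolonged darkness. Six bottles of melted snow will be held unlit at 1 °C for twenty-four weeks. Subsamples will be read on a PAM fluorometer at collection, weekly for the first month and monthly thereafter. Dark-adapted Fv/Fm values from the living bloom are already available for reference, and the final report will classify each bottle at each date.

Classifying bottles by their resemblance to field Fv/Fm could label inactive algae as active. That ratio indicates potential efficiency and can remain around 0.5 without detectable electron flow. Every reading will therefore be followed by a rapid light curve of nine 20-second steps, extending to light that saturates fresh samples. We will calculate rETR = 0.5 × E × (Fm′ − F)/Fm′, where E is irradiance, and require measurable transport for an "active" classification. Absent responses will be checked using filtered meltwater and active algae. Samples lacking a curve will be reported only as retaining or lacking variable fluorescence.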